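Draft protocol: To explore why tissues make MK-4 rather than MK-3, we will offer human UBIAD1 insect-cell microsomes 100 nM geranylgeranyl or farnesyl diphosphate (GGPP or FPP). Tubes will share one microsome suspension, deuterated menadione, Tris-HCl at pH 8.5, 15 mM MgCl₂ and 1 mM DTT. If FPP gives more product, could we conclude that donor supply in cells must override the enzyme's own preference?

Comments: Differences in enzyme expression cannot confuse this comparison, because every tube draws on the same suspension.

The weak point is treating a preference measured in one medium as intrinsic. Wherever a routine ingredient pushes two reactions in opposite directions, their ratio depends on how much was added.

Here the 15 mM MgCl₂ probably favours FPP and handicaps GGPP. You could end up invoking cellular donor supply to explain something produced by your buffer.

In such microsomes, MK-4 synthesis can peak with no magnesium supplement, whereas FPP, like geranyl diphosphate, is used faster with additions up to 30 mM. The evidence across labs is mixed, so your conclusion must wait for these checks.

1. Assay both donors at 0, 0.1, 1, 10 and 30 mM added MgCl₂.
2. Examine 1 mM and below closely, since free cellular Mg²⁺ lies roughly there.
3. Verify the pH optimum for this preparation.
4. Compare donors in the same buffer and at their separate optima, attaching the magnesium concentration to any stated preference.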